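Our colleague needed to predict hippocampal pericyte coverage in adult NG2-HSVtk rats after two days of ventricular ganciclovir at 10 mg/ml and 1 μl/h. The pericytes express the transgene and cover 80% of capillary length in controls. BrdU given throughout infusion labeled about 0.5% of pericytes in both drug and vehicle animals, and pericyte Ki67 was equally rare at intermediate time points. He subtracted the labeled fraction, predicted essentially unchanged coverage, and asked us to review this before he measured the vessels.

His estimate is reasonable, and he can proceed with the usual comparison.

A low division rate is misleading when cell loss drives susceptible survivors to divide while ganciclovir is still arriving. That appears to happen to hippocampal NG2 glia, which can be more than 99% depleted after two days on this schedule. He is measuring pericytes, however, and their division stayed rare throughout treatment. Ganciclovir mainly kills HSVtk-expressing cells that copy their DNA, so a population that remains quiescent should be largely spared.

The work should run as follows.

1. Document the exposure as concentration × flow × 24, which comes to 240 μg daily.

2. Multiply control coverage by the fraction expected to survive. Assuming that coverage roughly follows cell number, 80% × 0.995 gives 79.6%, which is indistinguishable from baseline in practice.

3. Stain matched sections for a pericyte marker such as PDGFRβ together with a vessel marker. NG2 alone is unsuitable because it also labels glia and their debris.

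4. With the treatment labels hidden, divide pericyte-covered capillary length by total capillary length. Average the fields within each rat, keeping the infused and opposite hemispheres apart.

5. Compare treated transgenics with vehicle controls and drug-treated wild types, using the rat as the unit of analysis. Report each difference with its confidence interval so that readers can see how much loss has been excluded.

6. Assess blood-brain barrier leakage, because preserved coverage does not by itself establish normal function, and the loss of nearby glia can bring inflammation.

Outcomes with this system have not been uniform between laboratories, so his vessel measurements should serve as the check on his prediction. Nothing in the present data calls for adding further rounds of cell death to the calculation.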